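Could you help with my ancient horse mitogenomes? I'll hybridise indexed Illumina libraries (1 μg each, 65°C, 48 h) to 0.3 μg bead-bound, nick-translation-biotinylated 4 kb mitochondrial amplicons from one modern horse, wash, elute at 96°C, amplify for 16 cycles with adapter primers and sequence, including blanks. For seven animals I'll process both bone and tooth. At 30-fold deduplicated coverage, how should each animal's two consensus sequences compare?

Each animal's bone and tooth should give identical consensus sequences at essentially all confidently called positions, because both carry the same maternal mitochondrial lineage. At 30-fold unique coverage, sequencing errors and scattered deamination changes are outvoted.

The modern bait deserves a thought, since some may come off the beads at 96°C. However, it has no adapters or indexes, so your primers cannot amplify it exponentially. To yield a readable chimera, an incomplete library strand would have to extend on bait and then switch templates again to acquire the second adapter. That should be rare with short inserts and 16 cycles. To change a consensus base, such products would have to rival the genuine molecules at that position, roughly 30 on average, so bait carryover should not alter your result.

Trim or downweight damaged read ends and mask poorly covered sites as usual. Any remaining mismatches will most likely be at a true heteroplasmic site or in the control region's tandem repeats, which short reads cannot resolve reliably. Elsewhere, expect all seven pairs to match.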